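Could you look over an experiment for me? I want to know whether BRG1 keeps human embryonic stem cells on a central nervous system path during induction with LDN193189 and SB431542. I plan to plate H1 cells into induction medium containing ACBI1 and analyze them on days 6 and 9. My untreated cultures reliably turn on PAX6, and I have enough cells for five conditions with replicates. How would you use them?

Move your first dose to the day before plating. Although ACBI1 acts quickly, starting at induction can leave crest and dorsal markers at control levels despite nine days of dosing. Whether residual protein or slow chromatin change is responsible remains unknown.

Use 0.5 µM, replaced daily, in this layout:

1. Give matched DMSO from day −1 onward.
2. Give ACBI1 from day −1 to day 9 as your primary test.
3. Treat from day 0 to day 9 to test onset.
4. Treat from day −1 to day 0 to test pretreatment alone.
5. Treat from day −1 to day 3 to test an early window.

At plating, confirm BRG1 depletion with OCT4 and NANOG intact. Check that BRG1 returns within a day of each washout.

Count NGFR-positive cells lacking both SOX2 and PAX6, and measure PAX3 and MSX1 by qPCR. Expect a crest minority, around a tenth of cells, in conditions 2 and 5. PAX6 alone could hide it.

This timing is established for only one line and protocol, so let your arms decide. Since SMARCA2 and PBRM1 are also degraded, follow up with SMARCA4 knockdown begun 72 hours before induction.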